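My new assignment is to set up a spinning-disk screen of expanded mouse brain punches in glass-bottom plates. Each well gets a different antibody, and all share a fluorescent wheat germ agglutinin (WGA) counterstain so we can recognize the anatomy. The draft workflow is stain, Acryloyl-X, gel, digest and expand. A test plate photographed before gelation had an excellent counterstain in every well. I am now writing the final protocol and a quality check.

The shared counterstain is the weak link. Acryloyl-X needs amines, and WGA offers few lysines, so a well could pass inspection before gelation and then lose much of its anatomy channel. Surviving antibody signal would not vouch for it.

I want the pattern held by something that polymerizes into the gel itself. After mild permeabilization, each punch will get biotinylated WGA overnight, a thorough wash, and acrylamide-modified streptavidin overnight. I will try 10 µg/mL of each and optimize from there. Another wash, Acryloyl-X, gelation and digestion follow. Once the protease is rinsed away, I will add about 1 µM biotin-coupled fluorophore overnight, then wash and expand. Buffers must contain no free biotin, which would occupy the readout sites.

Not every lab sees the same benefit, so plate one will include wells with direct WGA and wells with none. For direct WGA, retention is the integrated, background-subtracted signal after expansion divided by that before, using the same anatomical volume and settings. The quality check belongs after expansion, and so does choosing exposures.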